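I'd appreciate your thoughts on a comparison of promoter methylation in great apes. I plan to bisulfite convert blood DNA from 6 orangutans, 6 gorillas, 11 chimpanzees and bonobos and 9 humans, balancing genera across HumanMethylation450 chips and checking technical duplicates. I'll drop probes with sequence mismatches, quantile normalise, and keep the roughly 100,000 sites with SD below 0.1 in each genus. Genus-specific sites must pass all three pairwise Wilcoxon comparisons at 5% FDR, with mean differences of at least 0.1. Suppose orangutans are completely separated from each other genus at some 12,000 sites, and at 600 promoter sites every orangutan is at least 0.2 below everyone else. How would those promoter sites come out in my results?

Picture one of those promoter cytosines in an orangutan leukocyte. In the minutes after the draw, its cell cools and may change transcription, but the cytosine's methylation is covalent and turns over slowly. Ordinary transport won't shift it by anything like 0.2 across the cell population, and extraction removes the enzymes that could. Bisulfite then converts it if it is unmethylated, and amplification preserves that as a sequence difference. Its copies meet a matching probe, so the signal should reflect its state in the animal. Quantile normalisation may nudge the value, but is unlikely to close such a gap between broadly similar blood samples.

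From there it becomes a rank, and you might wonder whether a rank test on so few animals could miss what a parametric model would find. Complete separation gives an exact two-sided p of 2/924, or 0.0022, against the six gorillas, about 0.0004 against the humans, and 0.00016 against the chimpanzees and bonobos. Alone among 100,000 tests, your site would fail correction. However, it arrives with some 12,000 equally separated sites, so the Benjamini–Hochberg threshold is at least 0.05 × 12,000/100,000, or 0.006. The gorilla comparison needs only about 4,300 such sites, and its adjusted p is at most about 0.018. Even the usual normal approximation, with p near 0.005, passes. The choice of test could affect marginal sites, but shouldn't affect these.

Your 600 promoter sites, being among those retained, should therefore pass all three comparisons and the 0.1 difference cutoff, and come out as specifically hypomethylated in orangutan blood.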